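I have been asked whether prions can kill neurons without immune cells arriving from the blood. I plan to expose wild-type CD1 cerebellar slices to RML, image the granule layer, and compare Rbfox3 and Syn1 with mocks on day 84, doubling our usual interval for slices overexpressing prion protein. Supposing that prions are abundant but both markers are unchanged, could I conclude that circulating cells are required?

That would be a claim that something never happens, resting on one look at a time adapted from a speedier preparation. Until a slow process gets going, it gives the same reading as a blocked one. I recall that morpholinos, which make cells skip a piece of RNA, act within days in flat cultures but build up their effect over weeks in retinal organoids, possibly because entry and RNA turnover are slow. An early sample undersells them.

My overexpressing slices are the flat cultures here. I would underestimate what prions can do in wild-type tissue, and credit blood cells with a role that the experiment never tested.

So I could conclude nothing about that requirement. These slices run at about the pace of an infected mouse: prion load levels off around day 77, while neuronal and synaptic loss shows only from about day 140. Abundant prions with intact markers is the expected picture on day 84. Since good cultures last 168 days, I will put most replicates on days 140 and 168, each with age-matched mocks, and make day 168 the primary comparison.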